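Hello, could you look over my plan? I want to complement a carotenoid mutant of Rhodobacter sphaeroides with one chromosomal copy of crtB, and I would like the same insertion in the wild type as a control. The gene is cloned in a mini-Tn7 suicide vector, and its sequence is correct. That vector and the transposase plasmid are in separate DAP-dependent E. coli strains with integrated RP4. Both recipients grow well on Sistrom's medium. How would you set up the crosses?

Most people would simply mix both donors with the recipient, but in R. sphaeroides that can yield nothing. Add a DAP-dependent helper strain carrying pEVS104, even though your donors already encode transfer. Start with 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper, all washed and at OD600 3. In parallel, give your recipients a pBBR1 plasmid constitutively expressing tnsABCD, which should raise recovery substantially. Mate the transposon into those, then cure the plasmid by unselected growth. Evidence is limited, so compare yields yourself.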